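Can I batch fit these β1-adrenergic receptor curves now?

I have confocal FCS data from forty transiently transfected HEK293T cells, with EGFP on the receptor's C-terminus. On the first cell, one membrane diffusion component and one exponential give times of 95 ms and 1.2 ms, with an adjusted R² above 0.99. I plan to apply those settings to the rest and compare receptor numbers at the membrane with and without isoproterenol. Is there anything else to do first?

Yes, remeasure a few cells at double the pinhole diameter. Your exponential treats the 1.2 ms process as blinking, whose timing should be nearly independent of detection volume. If it is, keep that reading. If it lengthens, you are seeing diffusion, probably of membrane-bound receptor inside the cell. The focus includes that pool, and no free EGFP is required.

In that case your current fit counts internal receptors as surface receptors, which is especially awkward when an agonist can shift them between pools. Switch to

G = (1/N) × P × [(1 − f)g2D + f·g3D] + offset,

where g2D and g3D are your software's normalized slow membrane and fast volume diffusion terms. P = 1 − T + T exp(−τ/τT) handles photophysics. Seed τT at 5–10 µs, bound it well below the fast time, and fix the axial ratio from calibration.

Compare weighted residuals, because either model can give an excellent R². Focusing deeper into the cell should also increase f while preserving both diffusion coefficients. Then compare (1 − f)N between treatments, stating that this assumes equally bright species.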